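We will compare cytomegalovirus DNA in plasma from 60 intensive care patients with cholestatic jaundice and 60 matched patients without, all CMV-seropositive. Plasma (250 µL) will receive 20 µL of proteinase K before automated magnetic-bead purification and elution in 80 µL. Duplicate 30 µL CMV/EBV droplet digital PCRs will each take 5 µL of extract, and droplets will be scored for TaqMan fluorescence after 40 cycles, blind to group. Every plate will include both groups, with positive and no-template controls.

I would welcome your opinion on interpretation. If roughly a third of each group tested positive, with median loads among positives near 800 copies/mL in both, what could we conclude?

Cholestatic plasma is rich in bilirubin, bile acids and often lipids, so any carryover that impaired amplification or droplet stability would affect one group selectively. To conceal a real excess of CMV, however, it would have to survive purification in quantity. Proteinase K digestion and bead washing remove the great bulk of these substances, and the eluate is diluted sixfold in the reaction. Endpoint droplet counting also tolerates partial inhibition, since a somewhat dimmer positive droplet still counts. Interference is therefore an unlikely explanation for the agreement.

The loads are also measurable. At 800 copies/mL, assuming full recovery, each reaction receives about 12 copies, or 25 across duplicates. That gives roughly 20% counting error per patient, which is small beside the usual variation between patients. Blinded scoring and mixed plates further support the comparison.

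With controls behaving as expected, you could conclude that CMV DNA was detectable in about a third of these seropositive intensive care patients, with no evidence that cholestatic jaundice was associated with more frequent detection or higher loads among positives. Report the precision alongside this. With 20 of 60 positive in each group, the 95% confidence interval for the difference is roughly ±17 percentage points, and the load comparison rests on about 20 patients per group. The result would argue against a large association, such as a doubling of prevalence, while remaining compatible with a modest one.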